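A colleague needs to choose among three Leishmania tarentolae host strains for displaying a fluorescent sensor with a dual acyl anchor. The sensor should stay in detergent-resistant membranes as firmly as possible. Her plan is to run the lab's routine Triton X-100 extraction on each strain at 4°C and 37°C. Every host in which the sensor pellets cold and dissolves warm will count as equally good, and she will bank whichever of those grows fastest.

The tie-break is the weak point: all three hosts could pass this test while differing widely in detergent resistance, leaving growth rate to pick the poorest. In the related Lotmaria passim, acylated reporters pass it in both wild type and the LpBBS2 mutant. At 20°C, however, they remain largely insoluble in wild type and move into the supernatant in the mutant. Her hosts may or may not differ, and her present plan could miss it if they do.

She should add 20°C and process all the strains together. Washed cells go into 150 µL of temperature-equilibrated 1% Triton X-100 in PBS at 10⁷/mL for 10 minutes. After 5 minutes at 1,000 × g, she should resuspend the pellet in 150 µL, clear the supernatant for 10 minutes at 17,000 × g at the extraction temperature, and blot equal volumes. Cytosolic GFP in each host checks lysis.

This sensor could dissolve over another range, so she should lower the middle temperature if it is soluble in every host, or raise it if it is soluble in none. With that setting fixed, she should bank the host with the highest pellet-to-soluble ratio across biological replicates, using growth only to settle a remaining tie.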